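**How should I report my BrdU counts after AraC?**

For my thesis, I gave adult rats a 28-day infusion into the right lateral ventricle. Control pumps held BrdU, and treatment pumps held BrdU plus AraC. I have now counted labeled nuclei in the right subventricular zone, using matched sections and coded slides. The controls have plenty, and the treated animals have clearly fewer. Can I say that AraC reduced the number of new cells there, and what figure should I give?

**Best answer**

Yes, that reading is sound. The route would be a worry for a lateral structure like the medial amygdala, which ventricular BrdU and AraC both seem to miss. There you would need injected BrdU and separate proof of local suppression. Your subventricular zone borders the very ventricle you infused, so its progenitors are well placed to receive both drugs.

Use the counts you have. Average them across animals in each group, calculate 1 − (treated mean ÷ control mean), and report that fractional reduction with a confidence interval.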